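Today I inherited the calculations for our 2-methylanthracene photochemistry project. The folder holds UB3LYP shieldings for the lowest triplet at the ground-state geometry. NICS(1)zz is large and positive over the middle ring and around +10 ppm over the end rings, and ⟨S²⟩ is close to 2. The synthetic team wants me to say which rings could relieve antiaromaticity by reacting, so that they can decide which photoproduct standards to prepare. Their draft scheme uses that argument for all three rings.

Their scheme depends on my ring labels, and I doubt the end rings. For small acene triplets, UB3LYP runs some 10–30 ppm more positive than full π-space CASSCF. That could account for the whole end-ring signal. The clean ⟨S²⟩ does not reassure me, because the bias occurs without appreciable spin contamination.

The core needs fourteen electrons in fourteen π orbitals, which should be feasible with 6-311G(d). I will run state-optimized CASSCF-GIAO in Dalton on the existing geometry, confirm the triplet from its dominant configurations, and take −σzz at 1 Å above each center. I will count anything within a few ppm of zero as nonaromatic.

If I cannot get the computer time, I will repeat the inherited job with UHF, keeping the geometry and basis, because UHF usually errs the other way. Modestly negative end-ring values would mean reporting both numbers as "probably nonaromatic." Clearly positive values from both methods would support the draft.

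I expect the middle ring to stay antiaromatic. I will ask the team to hold off on standards justified only by end-ring antiaromaticity.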